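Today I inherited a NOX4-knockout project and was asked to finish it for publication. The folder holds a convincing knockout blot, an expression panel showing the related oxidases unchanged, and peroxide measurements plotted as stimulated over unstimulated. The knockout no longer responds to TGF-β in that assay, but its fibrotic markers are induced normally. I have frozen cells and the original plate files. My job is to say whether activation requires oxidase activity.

What do I actually know about output? A ratio of one fits cells that make almost nothing, but it also fits cells that make a great deal constantly. NOX4 loss can leave basal H₂O₂ higher than before, with NOX1 supplying it. The expression panel cannot reassure me, since NOX1 can stay constant while p22phox, a partner it shares with NOX4, climbs.

So the plate files come first. I need rate = H₂O₂ / (mg protein × hours) for control and knockout, each with and without stimulus. If protein measurements are missing, I will repeat Amplex Red using 2 ng/mL TGF-β1 for 24 hours. Everything turns on seeing those four rates side by side. If the knockout is low and flat, it is depleted. If it is high and flat, I have another source to find.

Next I will extend the panel to every NOX and DUOX, plus CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners, and blot whatever changes. I won't dismiss any isoform I can detect.

Then I will try diphenyleneiodonium on the knockout at around 2.5 µM, taking peroxide at 24 hours and markers at 48. Losing both would only be suggestive, since it inhibits other flavoproteins too. I must check viability.

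The genetic test is siRNA against the candidate in the knockout, and both readouts have to fall. I will avoid starting with a stable double knockout, which might never grow out. Finally, I will knock down each isoform alone and both together in unedited cells and another line, to see whether redundancy exists without editing.

Findings are mixed, and in several fibroblast types NOX4 loss alone impairs activation, so I must check compensation here. Even a p22phox increase would not prove that it drives NOX1. If everything agrees, I can write "redundant". For now, I can only write that removing NOX4 was not enough.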